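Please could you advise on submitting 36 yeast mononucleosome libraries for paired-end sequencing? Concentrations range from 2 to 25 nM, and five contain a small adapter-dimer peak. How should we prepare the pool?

I'd clean up the five libraries with adapter dimer, then make one equimolar pool. Dimers cluster preferentially, especially on patterned flow cells, so even a small peak can take a disproportionate share of reads.

Bring each of the five to 50 µl and do a 0.9× AMPure or equivalent bead cleanup, eluting in 15 to 20 µl. This should remove dimer at about 120 to 150 bp while keeping the library at about 270 to 300 bp. Avoid much lower ratios, which can bias against shorter inserts. Rerun the traces, aiming for under about 0.5% dimer. If any are too scarce to risk individually, pool first and clean the whole pool. That is also the better route if you are comparing fragment lengths, since every sample gets the same selection.

Quantify all 36 by the same method, ideally library qPCR, and confirm that the indexes are compatible. Ask the facility what concentration and volume it needs. As a starting point, take 20 fmol of each, which is 10 µl at 2 nM or 0.8 µl at 25 nM. Predilute the stronger libraries in 10 mM Tris, pH 8.5, so that you pipette at least 2 µl. If the final pool is too dilute, concentrate it with 1.8× beads. Check its concentration and trace, and submit it in a low-bind tube.

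Paired-end 50 bp reads are sufficient. About 10 million pairs per library is ample for most yeast positioning analyses, so request around 400 million in total, with 1 to 2% PhiX or the facility's usual amount. Keep some of each library so that you can top up any that are underrepresented.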